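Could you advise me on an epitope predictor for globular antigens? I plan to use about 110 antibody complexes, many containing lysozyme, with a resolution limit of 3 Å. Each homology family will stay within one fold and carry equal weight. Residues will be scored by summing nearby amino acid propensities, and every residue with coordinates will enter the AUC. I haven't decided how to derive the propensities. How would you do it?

All that lysozyme would usually raise fears of leakage and overcounting, but your family folds and weights deal with both. I'd look instead at how broad your set of test negatives is. When many negatives differ from the positives in one obvious way, recognising that difference earns much of the score. Training only against the difficult negatives sounds rigorous, but leaves a model poorly equipped for the easy ones.

Your easy negatives are the protein interior, whose composition is quite unlike an epitope's. The difficult ones are the remaining surface, whose composition is much closer. If you derived propensities from surface residues alone, your AUC would fall, increasingly so with a stricter cutoff, and you might decide that composition has little to offer. As a matter of experience with these predictors, modelling exposure separately doesn't recover the whole loss.

I would therefore use every non-epitope residue as background, including the buried ones. Define epitopes by a 4 Å distance to the antibody, and neither filter nor match by accessibility. Using the training folds only, add pseudocounts and calculate L(a) = log[p_epitope(a)/p_background(a)]. Sum L over neighbours with weights that decline with Cα distance, searching radii from 4 to 28 Å. You can then blend in exposure, calculated on the biological assembly without the antibody, but keep the unfiltered table underneath it.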